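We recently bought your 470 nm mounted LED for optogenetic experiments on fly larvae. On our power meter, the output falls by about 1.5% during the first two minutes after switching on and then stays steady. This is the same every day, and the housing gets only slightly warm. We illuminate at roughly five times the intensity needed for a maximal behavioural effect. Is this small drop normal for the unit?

Yes, a drop of about 1.5% that levels off within two minutes is normal for an LED. The chip becomes slightly less efficient as it warms, and the output settles once its temperature is stable. The identical pattern each day and the slightly warm housing are both consistent with a healthy unit.

It won't affect your experiments, since you remain at about five times the intensity needed for a maximal effect. You don't need a warm-up period or extra cooling. For your methods, take the power reading at the position of the larvae once it has settled.

Do get in touch if the output ever keeps falling, flickers or becomes noticeably lower from week to week at the same setting. Otherwise, you can keep using it exactly as you are.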